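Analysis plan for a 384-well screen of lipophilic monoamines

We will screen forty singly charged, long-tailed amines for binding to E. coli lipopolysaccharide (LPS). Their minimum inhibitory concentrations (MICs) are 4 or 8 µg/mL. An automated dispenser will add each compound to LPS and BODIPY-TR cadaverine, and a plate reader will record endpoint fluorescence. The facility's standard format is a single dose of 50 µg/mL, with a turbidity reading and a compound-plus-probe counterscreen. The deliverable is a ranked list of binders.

We will replace the single dose with four doses, at 0.125, 0.25, 0.5 and 1 times each MIC. Such amines can release much of the probe well below the MIC, while their signal can decline from roughly double it. At 50 µg/mL, a strong binder could therefore score beneath a weak one.

The suspected cause is self-quenching of probe in mixed compound–LPS micelles. These can form below a compound's own critical micelle concentration, require LPS and need not cloud the well, so both standard checks could miss them.

Because this dosing guide has little supporting evidence, two representative compounds will first be titrated to four times their MIC, using the screen's exact LPS, probe, buffer and incubation time.

Each well will be scored as 100 × (F − F0)/(Fref − F0), where F is its fluorescence, F0 is LPS plus probe, and Fref additionally contains 60 µg/mL colistin. Declines exceeding replicate error will be reported as suspected quenching and omitted from fits. Peaks will not count as saturation. Ranks will come from ascending responses at a shared molar concentration.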